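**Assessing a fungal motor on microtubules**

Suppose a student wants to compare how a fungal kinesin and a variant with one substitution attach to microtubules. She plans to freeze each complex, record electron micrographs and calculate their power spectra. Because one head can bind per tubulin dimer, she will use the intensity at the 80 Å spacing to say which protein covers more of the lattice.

Sum equal numbers of aligned segments from intact variant-coated, wild-type-coated and bare microtubules, imaged alike, and compare density outside the wall. The 80 Å intensity alone confounds coverage with order. Human kinesin-1 N255K has a weak line yet looks well coated, though this unmeasured resemblance may not carry over to fungal motors. Confirm binding by checking that the variant pellets only when microtubules are present, in the same buffer and nucleotide. If its summed density approaches wild type, treat it as well decorated and keep it.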